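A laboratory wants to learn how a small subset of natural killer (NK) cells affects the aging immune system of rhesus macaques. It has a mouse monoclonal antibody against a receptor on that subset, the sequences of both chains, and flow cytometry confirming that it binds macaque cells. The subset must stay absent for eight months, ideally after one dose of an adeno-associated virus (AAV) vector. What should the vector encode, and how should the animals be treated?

A hasty design would treat framework grafting and immunosuppression as necessities, because vectored HIV antibodies often succumb to anti-drug antibodies (ADA). Those antibodies carry unusually heavy somatic mutation, which correlates with ADA, so their record can greatly overstate the risk here. Meanwhile, grafting risks affinity, and immunosuppressants disturb the cells under study.

Pilot a simple chimera first. Fuse the unchanged mouse variable domains to rhesus constant regions, using IgG1 with half-life-extending LS substitutions and a C-terminal heavy-chain tag. Use a CMV enhancer/chicken beta-actin promoter, furin-P2A between chains, and three miR-142 target sites in the 3′ untranslated region. Confirm expression and binding. Choose AAV9-seronegative animals whose receptor allotypes all bind, and inject 3 × 10^12 genome copies/kg of AAV9 across six intramuscular sites, without immunosuppression.

This design can sustain depletion for about nine months, although the evidence is thin and may not extend to uninfected animals. Follow serum antibody, ADA and target counts throughout the pilot. Consider redesign if ADA rises while antibody collapses and targets return.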